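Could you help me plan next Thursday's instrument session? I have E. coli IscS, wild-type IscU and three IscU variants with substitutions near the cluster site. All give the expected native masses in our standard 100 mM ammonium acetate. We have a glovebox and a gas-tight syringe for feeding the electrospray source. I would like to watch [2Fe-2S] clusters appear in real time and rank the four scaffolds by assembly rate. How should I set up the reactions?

Change your buffer before Thursday. Ammonium acetate inhibits IscS-driven assembly even when the spectra look excellent, and slow sulfur delivery could hide differences among your scaffolds. Expect roughly a quarter of the usual desulfurase activity, although the effect on assembly may differ and the mechanism is unproven.

1. Exchange all five proteins into deoxygenated 200 mM ammonium formate, pH 8.0, with the glovebox below 2 ppm oxygen. Make sure the scaffolds are similarly depleted of zinc, which prevents iron binding.
2. For each reaction, mix 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. Add 0.2 µM IscS when ready to measure. Keep that 1:50 ratio, because more enzyme crowds the spectrum with +32 Da sulfur adducts. IscU above about 15 µM may block the nebulizer, depending on your source.
3. Run the reactions optically first, since formate is itself partly inhibitory. Follow each anaerobically at 456 nm beside a matching reaction in 50 mM Tris, 150 mM NaCl, pH 8.0. Calculate ε = A/(IscU concentration × path length), then divide the initial slope in formate by that in Tris to estimate the activity remaining. Check that the scaffolds rank alike in both. If they do not, your ranking depends on the buffer.
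4. On Thursday, infuse each fresh formate reaction immediately after adding IscS. Record the dead time and collect for 25–30 minutes. Plot cluster-bound IscU over total IscU signal, and check the curve against its optical counterpart.
5. Verify the product at roughly +174–176 Da. It should move about 2 Da with iron-57 and 4 Da with sulfur-34 cysteine. Sulfur adducts alone do not show assembly, since they also form without iron.

Present the results as relative rates in formate, because they do not establish rates in the cell.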